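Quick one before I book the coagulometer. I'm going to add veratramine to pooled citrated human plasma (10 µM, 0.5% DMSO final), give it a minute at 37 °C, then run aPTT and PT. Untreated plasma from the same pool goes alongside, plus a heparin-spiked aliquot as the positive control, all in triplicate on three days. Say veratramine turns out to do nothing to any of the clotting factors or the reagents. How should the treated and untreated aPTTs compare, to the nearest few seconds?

If veratramine is inert, the only meaningful difference between those tubes is the DMSO, since your untreated plasma has none. Could that shift the clotting time? DMSO can interfere with clotting enzymes and fibrin assembly, but appreciable effects generally need concentrations of a few percent. You have 0.5% in the plasma, falling to roughly 0.17% once the aPTT reagent and calcium are added. The added volume dilutes the factors by only half a percent, which the assay won't notice. I'd put any solvent effect at roughly a second or less, comparable to replicate scatter and below the resolution you're asking about.

Normal pooled plasma usually clots in roughly 25–35 seconds, depending on the reagent, and any day-to-day drift will affect both samples together. The heparin aliquot should be clearly prolonged, while treated and untreated PTs should match.

Expect the two aPTTs to be the same to within a second or two, so about 30 seconds for both if that is your pool's usual value.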